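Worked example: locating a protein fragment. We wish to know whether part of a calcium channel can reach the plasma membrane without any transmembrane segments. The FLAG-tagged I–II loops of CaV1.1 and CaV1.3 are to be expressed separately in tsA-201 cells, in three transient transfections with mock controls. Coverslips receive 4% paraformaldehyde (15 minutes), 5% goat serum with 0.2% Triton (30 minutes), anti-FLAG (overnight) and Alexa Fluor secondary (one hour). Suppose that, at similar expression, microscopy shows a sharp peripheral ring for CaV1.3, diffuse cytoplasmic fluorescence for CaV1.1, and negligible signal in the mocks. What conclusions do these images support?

Paraformaldehyde cross-links proteins approximately where they were in the living cell. Triton then opens the membranes to antibodies, goat serum reduces nonspecific sticking, and the fluorescent secondary marks wherever anti-FLAG has found its tag. A soluble fragment fills the cytoplasm. A fragment concentrated at the plasma membrane appears as a ring, because the focal plane cuts through that membrane at the edge of the cell.

Before crediting the ring to the CaV1.3 sequence, we can ask whether the tag or the processing could have produced it. If FLAG directed proteins to the membrane, or if fixation and detergent generally left tagged protein at the periphery, the CaV1.1 loop would also form a ring. It has the same tag, receives the same treatment and is expressed at a similar level, yet it is diffuse. Its signal also shows that cytoplasmic protein survives the procedure. If the antibodies simply stuck to the cell surface, the mocks would be outlined, and they are essentially dark. Neither explanation fits, so the difference belongs to the fragments themselves.

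The images therefore support the conclusion that the CaV1.3 I–II loop is sufficient for plasma membrane localisation in tsA-201 cells. It needs neither the transmembrane segments nor any other part of the channel's pore-forming subunit to get there. The CaV1.1 loop shows no detectable enrichment under the same conditions, so this behaviour depends on sequence features that differ between the two loops.

Because the CaV1.3 loop is made in the cytoplasm and has no membrane-spanning segment, we place it on the inner face of the membrane. Whether it attaches through lipids or through a resident protein is a further question, and swapping segments between the loops would locate the region responsible. The answer to our original question is yes: part of a calcium channel can reach the plasma membrane without any transmembrane segments.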